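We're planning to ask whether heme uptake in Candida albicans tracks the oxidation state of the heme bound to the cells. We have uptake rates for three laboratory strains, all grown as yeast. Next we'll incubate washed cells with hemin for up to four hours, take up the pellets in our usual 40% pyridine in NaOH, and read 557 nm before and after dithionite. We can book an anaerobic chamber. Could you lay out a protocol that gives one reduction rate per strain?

Change the extraction reagent to 10% pyridine. When these pellets are extracted with 40%, the ferrous signal at 557 nm climbs over time, so reduction is overstated, and a strain whose extracts wait longer could look more active. At 10–20% the reading holds fairly steady.

1. On the day, make 10% and 40% pyridine, each in 0.2 M NaOH, without ferricyanide. Deoxygenate both for 1–2 hours. Handle samples in the chamber, since even a minute of air lowers the signal.
2. For each strain and time point, incubate 5–10 OD600 units of washed cells with 5 µM hemin in 500 µL degassed phosphate-buffered saline (PBS) at 30 °C. Sample at zero and then hourly.
3. Centrifuge and discard the supernatant. Most of the heme comes down with the cells.
4. Resuspend in 600 µL of the 10% reagent, then pellet at full speed. A contact time of 1–2 minutes works, although it has not been shown to be the optimum.
5. Combine 500 µL of the cleared extract with 125 µL PBS and 375 µL of the 40% reagent. This brings pyridine to 20% after the cells are gone.
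6. Seal 900 µL in a cuvette inside the chamber, and scan 500–600 nm four times within 15 minutes. The scans should agree closely.
7. Add 10 µL of 0.5 M dithionite in 0.5 M NaOH and scan again.
8. Correct for blank and baseline, and calculate percent reduced as 100 × A557 before dithionite / A557 after.

As much as a fifth or so of the heme may read as reduced at time zero, so a single endpoint is not a rate. Fit percent reduced against incubation time for each strain, and plot those slopes against your uptake rates.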